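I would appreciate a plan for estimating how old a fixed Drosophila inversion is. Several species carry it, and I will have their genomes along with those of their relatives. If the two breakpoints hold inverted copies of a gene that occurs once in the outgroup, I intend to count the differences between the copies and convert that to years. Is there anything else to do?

The single outgroup copy cannot tell you whether the duplication and inversion happened together. A Drosophila inversion can split an older pair, whose divergence then overstates its age, although the evidence for this gap comes from silent-site differences in only one gene pair.

Put your carriers on a dated species tree. Take their common ancestor as the younger limit and their split from the closest noncarrier as the older limit. Report that range, adopting the copy date as a working estimate only if it lands within it, and listing a clearly older date separately for the duplication.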